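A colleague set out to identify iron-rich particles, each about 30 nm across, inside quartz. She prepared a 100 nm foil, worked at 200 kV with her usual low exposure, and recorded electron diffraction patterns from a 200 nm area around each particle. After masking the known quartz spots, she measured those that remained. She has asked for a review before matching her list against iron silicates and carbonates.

Each particle shares its beam path with about 70 nm of crystalline quartz. Electrons diffracted by both produce extra spots at g(mineral) ± g(quartz), where g is a reciprocal lattice vector. Masking leaves these in her list, and her gentle exposure preserved their source.

She should return to the microscope and let the beam amorphize the quartz, which loses its order sooner than greenalite or siderite. This is a practical observation without measured dose thresholds, so she should try a spare particle first. Calibration, texture images and any valence measurements must also come beforehand.

After saving a starting pattern, she should illuminate the entire selected area at imaging intensity, condensing gradually if necessary but never fully. Once the quartz spots have become a halo near 4 Å, she can record patterns for indexing. At unchanged tilt, true mineral spots stay put, while new ones suggest decomposition.

Greenalite requires both 7.2 Å basal planes and a roughly 23 Å superlattice, seen edge-on. Siderite gives 3.59, 2.79, 2.35 and 1.73 Å.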